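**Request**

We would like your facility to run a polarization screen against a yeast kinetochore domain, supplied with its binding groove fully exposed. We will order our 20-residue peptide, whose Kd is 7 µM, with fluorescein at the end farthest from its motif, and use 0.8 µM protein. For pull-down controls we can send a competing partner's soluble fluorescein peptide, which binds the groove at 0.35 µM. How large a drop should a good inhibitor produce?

**Reply**

Masking by other parts of the complex is a common concern, but your exposed groove disposes of it. We would look instead at the baseline, which comes from a modified molecule that nobody has tested. Whenever an attachment disturbs its carrier, the control may already be so compromised that treatment has little left to remove. In Toxoplasma, a kinase bearing a large degradation tag can support gliding so poorly, probably because of the tag's size, that destroying it causes no further decline.

Your inhibitor faces a similarly low starting point. At native affinity, only about a tenth of the tracer would be bound, so expect a small drop at best. The dye could make matters worse, because a soluble peptide can become insoluble even when labelled away from its motif. We can't say whether yours will. A good library could appear empty.

Please send the competing peptide as the tracer, and order yours without dye. A displacement assay only requires that both use the same site. We will measure the tracer's Kd in plates with DMSO, expecting to need about 0.4 µM protein to half-bind 0.1 µM tracer. Your unlabelled peptide, titrated to about 140 µM, should then lower polarization toward the free value, showing the drop that a good inhibitor can achieve.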